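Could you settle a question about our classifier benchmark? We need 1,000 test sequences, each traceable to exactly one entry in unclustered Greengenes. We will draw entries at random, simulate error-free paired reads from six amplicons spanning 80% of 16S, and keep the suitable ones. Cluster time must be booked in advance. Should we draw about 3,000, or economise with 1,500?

Your yield depends on incomplete descriptions being unique in a very dense collection. That happens less often than their completeness suggests, because just one near twin, differing in an omitted detail, disqualifies an item. Here the omitted details are the unsequenced bases. Drawing 1,500 assumes that two thirds will qualify, and would leave you with roughly 600.

Draw the larger number. Six such amplicons make only about 40% of these entries unique, although that doubles V4's 21%. For 99% confidence, choose the smallest N with Np − 2.33√(Np(1−p)) ≥ 1,000, where p is the unique fraction. At 0.39 that is about 2,720 draws, and a cautious 0.35, allowing for different primers, needs about 3,030. Test each drawn sequence for uniqueness against the whole database, since its twin will usually lie outside your sample.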